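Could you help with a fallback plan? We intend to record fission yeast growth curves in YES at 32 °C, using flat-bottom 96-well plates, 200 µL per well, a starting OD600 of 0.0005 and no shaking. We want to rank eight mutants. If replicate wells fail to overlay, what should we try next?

I'd look first at the combination of few cells, still liquid and a beam that covers only part of each well. Anything that sinks and multiplies in place grows as islands when seeded thinly, and a narrow probe then reports their position as well as their mass.

Budding yeast do this, giving discordant curves even when founder numbers are closely matched. Fission yeast also sink and cannot swim, so I suspect the same, which could shuffle the ranks of similar mutants.

Try more cells, aiming for a continuous lawn. For budding yeast, a good start is OD600 0.01 in 200 µL, but your species needs its own test. Set up log-phase cells at 0.0005, 0.003, 0.01 and 0.03, with at least four wells each, and inspect the floors after a day. If I'm right, separate colonies and scatter should disappear together. Adopt the lowest density that gives both an even layer and overlapping curves.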